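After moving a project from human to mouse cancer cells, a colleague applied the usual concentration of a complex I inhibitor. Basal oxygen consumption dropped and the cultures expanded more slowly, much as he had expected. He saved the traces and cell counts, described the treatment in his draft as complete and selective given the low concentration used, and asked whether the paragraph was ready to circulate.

Neither claim is established yet. Partial inhibition can lower both readouts, and changing models can raise the required dose about twentyfold for BAY 87-2243, though perhaps only twofold for EVP 4593. With so few lines characterized, he needs his own titration.

He should find the smallest concentration that brings maximal, FCCP-driven oxygen consumption down to the rotenone/antimycin floor. He should then compare drug with vehicle in matched complex I knockouts for three days, supplying pyruvate and uridine. Unchanged knockout growth would support selectivity, which a modest-looking dose cannot do.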